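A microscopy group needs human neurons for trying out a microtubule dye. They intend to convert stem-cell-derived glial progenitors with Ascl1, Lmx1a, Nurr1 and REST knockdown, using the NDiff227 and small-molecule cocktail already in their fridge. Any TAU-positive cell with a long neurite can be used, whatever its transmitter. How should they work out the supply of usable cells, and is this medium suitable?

Keep the standard medium and count TAU-positive neurons. A well holding N neurons, of which a fraction f express tyrosine hydroxylase, supplies N × f candidate dopaminergic cells. With these progenitors and factors, cocktail-free B27/Neurobasal raises f roughly tenfold or more while leaving N similar, so the medium matters greatly when that subtype is wanted. Here every transmitter type qualifies, and f drops out. The supply is N times the share with long neurites. Divide the cells needed by that number, and plate that many wells in NDiff227 with its cocktail.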